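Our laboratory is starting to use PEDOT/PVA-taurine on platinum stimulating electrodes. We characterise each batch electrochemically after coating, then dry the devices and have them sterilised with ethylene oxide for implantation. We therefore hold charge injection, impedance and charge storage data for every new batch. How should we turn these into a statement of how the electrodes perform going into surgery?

The usual practice is to quote fresh-coating values, but drying plus ethylene oxide will probably leave the injection limit lower, and storage capacity may initially hide that. With little evidence on how far it falls, test your own finished devices.

After sterilising, aerate them and rehydrate thoroughly in buffered saline. Increase charge-balanced biphasic current at a constant phase width until polarisation, meaning the last cathodic voltage minus the access step, hits −0.6 V against Ag/AgCl. Report that current multiplied by phase width, per unit geometric area, as your pre-implant baseline.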